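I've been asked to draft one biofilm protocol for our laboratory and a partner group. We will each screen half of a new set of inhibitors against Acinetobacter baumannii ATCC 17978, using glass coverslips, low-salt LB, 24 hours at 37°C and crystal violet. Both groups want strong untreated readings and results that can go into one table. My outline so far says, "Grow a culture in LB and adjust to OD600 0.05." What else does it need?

Each reading will come at the end of two cultures, the starter and then the coverslip culture, and both affect it. With this organism, a starter left still gives far more biofilm on glass at 24 hours than a shaken one. Adjusting the OD does not cancel that. My outline would let one laboratory shake and the other not, leaving us with very different controls while we both followed the instructions.

I'll therefore write: "Grow the starter in 5 mL of LB for 24 hours at 37°C, without shaking." I'll also specify one type of tube and one way of mixing before sampling, so that neither site has to guess.

The next line will say to dilute directly into low-salt LB, using a starter volume of 0.05 × final volume ÷ measured OD600.

Every run will carry its own blanks and untreated coverslips, with controls and inhibitor wells filled from the same suspension. The results sheet gets a column for starter condition, and only runs begun from static starters will go into the shared table.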